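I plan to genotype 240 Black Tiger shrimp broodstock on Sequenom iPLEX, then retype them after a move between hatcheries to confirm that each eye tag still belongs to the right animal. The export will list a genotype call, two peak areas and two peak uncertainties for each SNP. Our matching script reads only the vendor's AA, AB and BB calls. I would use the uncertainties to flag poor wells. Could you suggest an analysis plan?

The usual practice is to leave peak areas as reported and keep uncertainties for quality control, which can leave avoidable scatter when those areas become continuous genotypes or pool frequencies. For such work in these shrimp, subtracting each peak's uncertainty from its area can markedly tighten the homozygote clusters.

Your script, however, reads only the vendor's discrete calls. It never calculates an allelic proportion, so adjusted areas would have no part in the comparison. Your intended use of the uncertainties is right.

Run both rounds on the same panel with the same calling settings, and include blanks and a few duplicate samples. Review flagged wells, and treat failed calls as missing. For each tag, divide the number of mismatching SNPs by the number called in both rounds. The duplicates will show how much disagreement ordinary genotyping error produces.

Go ahead with the calls as exported. Accept tags whose mismatch rates resemble those of the duplicates, and search the remaining profiles against the whole first round to find swaps.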